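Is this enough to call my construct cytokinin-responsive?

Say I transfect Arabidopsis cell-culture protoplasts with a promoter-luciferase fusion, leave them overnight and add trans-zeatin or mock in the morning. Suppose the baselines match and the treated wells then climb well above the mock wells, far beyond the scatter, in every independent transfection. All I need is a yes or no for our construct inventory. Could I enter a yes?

Yes, that would be enough.

An overnight rest causes trouble when you are trying to interpret a weak or missing response, or when its size matters. With ARR5p::LUCm3 in cultured Arabidopsis protoplasts, the longer wait raises light output while taking away most of the induction relative to background. A working promoter can then be written off. That is why the usual advice for a new experiment is to add luciferin at 6 hours and hormone an hour afterward.

In your scenario, the induction is already clear and reproducible, and you only want to know whether it exists. Dampening can conceal a real response, but it cannot create a false positive. Your mock wells would have rested just as long as the treated ones, so extra overnight brightness would not explain the gap between them. Repeating the work with a shorter rest would add nothing to your decision.

Compare the areas under the treated and mock curves as you normally would, note the rest time with the result, and enter the construct as responsive.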